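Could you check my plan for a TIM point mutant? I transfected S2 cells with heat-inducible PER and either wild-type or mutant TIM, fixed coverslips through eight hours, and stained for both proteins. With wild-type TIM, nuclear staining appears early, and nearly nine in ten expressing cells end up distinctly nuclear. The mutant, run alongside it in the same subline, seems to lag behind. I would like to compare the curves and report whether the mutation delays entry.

Go ahead with the direct comparison. When even wild-type PER and TIM enter slowly and stall at around half the cells, the subline may be short of importin α1, and you would test with and without the full-length protein before comparing variants. Your wild type already enters early and almost completely, so that shortage is not obscuring your comparison, and you need no supplement. Blind-score at least 100 cells per condition, separate nuclear from uniform staining, and compare onset and plateau. Report a reproducible lag as delayed entry in S2 cells.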